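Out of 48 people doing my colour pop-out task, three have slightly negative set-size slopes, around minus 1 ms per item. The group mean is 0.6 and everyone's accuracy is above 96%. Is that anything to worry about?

No, that's what pop-out should look like. With a true slope close to zero, measurement noise will push some individual estimates below it. Minus 1 ms per item amounts to only 10 or 20 ms across a typical range of set sizes, and three negative slopes in 48 is unremarkable. Small negative slopes can also be real, because denser displays make the odd colour stand out more.

Keep all three in the analysis, since dropping them would bias the mean upwards, and report the group slope with its confidence interval alongside accuracy.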